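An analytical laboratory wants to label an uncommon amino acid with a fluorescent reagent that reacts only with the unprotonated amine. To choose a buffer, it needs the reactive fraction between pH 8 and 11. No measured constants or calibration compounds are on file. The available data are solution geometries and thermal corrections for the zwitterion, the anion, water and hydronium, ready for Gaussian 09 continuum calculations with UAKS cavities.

Mass action gives the reactive fraction as f = 1/(1 + 10^(pKa − pH)). Well below the pKa, an overestimate of one unit therefore makes f tenfold too small.

The pKa follows from zwitterion + H2O → anion + H3O⁺. With every species at 1 M and 298 K, −log K = ΔG/1.364 in kcal/mol. Multiplying K by water's concentration, about 55 M, gives pKa = ΔG/1.364 − 1.74.

Each energy in ΔG includes the solvent's response to charge inside a cavity. Electron tails extend outside it by different amounts for each species, so errors in treating them need not cancel. Standard IEF-PCM with UAKS can finish two units high, understating f up to a hundredfold.

D-PCM appears to reduce this bias, but only when the escaped charge is explicitly compensated. Hence, calculate all four species with `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` and the PCM inputs `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`. Retain that basis, add the thermal corrections, and evaluate f.

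This preference is empirical and narrowly supported. Check it on glycine, and recalculate f at pKa ± 2 before choosing trial buffers.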